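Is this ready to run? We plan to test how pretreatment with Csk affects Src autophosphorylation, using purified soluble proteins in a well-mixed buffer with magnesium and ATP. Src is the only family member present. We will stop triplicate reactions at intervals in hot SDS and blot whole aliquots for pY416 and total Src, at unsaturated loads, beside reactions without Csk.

Antibody cross-reaction with Fyn is the familiar concern, but your tubes contain none. You are also taking one reading from an entire sample, which misleads when distinct populations respond differently, as when opposite spectral shifts in antibiotic-treated bacteria average out. In cortical neurons, kinase stored away from Csk probably hides the membrane response to its knockdown, hence the use of surface biotinylation and an SDS-free pull-down compared with input.

That requires a compartment which the regulator scarcely reaches. Your solution has no compartments, so Csk has equal access to all the Src, and each aliquot represents the reaction. Run it as written, stopping in SDS and comparing pY416 per total Src at each time.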